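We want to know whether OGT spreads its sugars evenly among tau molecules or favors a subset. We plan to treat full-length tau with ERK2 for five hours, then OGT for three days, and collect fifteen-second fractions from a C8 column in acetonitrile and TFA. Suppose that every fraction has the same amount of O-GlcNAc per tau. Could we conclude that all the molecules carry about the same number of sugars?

Your inference treats a lack of separation as evidence of sameness, in a sample that also varies in another respect. If that other variation governs where molecules emerge, each fraction can hold a similar blend of the kinds you hoped to distinguish. Equal averages then reveal little about individuals.

ERK2 supplies that other variation. Its many products probably conceal the small effect of GlcNAc on retention, so bare and heavily glycosylated molecules could travel together. You would risk calling OGT uniform when its product is a mixture.

Phosphorylated tau gives no detectable O-GlcNAc enrichment on C8, although unphosphorylated tau does. Glycosylate unmodified protein and run roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes. Divide each fraction's mass gain by 203 Da, and you should see the count vary across the peak. That addresses your question for unphosphorylated tau only. If you also need sugar-rich phosphorylated material, recycle the poor fractions through OGT and C8, then give the enriched pool to ERK2, whose total phosphate addition is barely affected by the sugar.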